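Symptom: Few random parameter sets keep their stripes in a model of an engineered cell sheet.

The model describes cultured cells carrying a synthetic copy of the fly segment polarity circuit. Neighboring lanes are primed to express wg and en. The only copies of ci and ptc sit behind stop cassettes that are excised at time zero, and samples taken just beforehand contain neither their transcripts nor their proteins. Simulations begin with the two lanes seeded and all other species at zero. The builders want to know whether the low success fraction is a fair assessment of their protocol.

The deciding detail is that ci and ptc cannot be expressed until the clock starts. Zeros misrepresent a system when its regulators are already present, as ci and ptc are in an embryo about to express en. In that case, an artificial wait for the repressor CN derails workable parameter sets, and the remedy is to solve the ci and ptc subnetwork's steady state for each set and assign it outside the en stripe.

These cultured cells really do have to make CN from nothing. If WG activates en in the wrong lane during the wait, that is a failure the protocol could suffer too. Preloading the regulators would hide it and flatter the design.

Action: Keep the existing start. Set wg and WG to 1 in their lane, en and EN to 1 in the adjacent lane, and the remaining species to zero. Integrate each parameter set, apply the usual stripe score, and divide successes by sets tried. Report this as the fraction that pattern after induction, for the equations and sampling ranges used.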